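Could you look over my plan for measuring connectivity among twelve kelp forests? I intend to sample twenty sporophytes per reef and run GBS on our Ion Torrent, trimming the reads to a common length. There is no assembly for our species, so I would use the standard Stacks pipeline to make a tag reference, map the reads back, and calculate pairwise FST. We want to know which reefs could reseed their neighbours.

I would change how you merge loci across individuals. With certain plant GBS data, cstacks quietly leaves out shared tags, occasionally the majority. I don't know whether kelp reads from an Ion Torrent behave that way, so include a test.

1. After running ustacks on each sporophyte, write all the consensus sequences to a mock FASTQ file, with sample names in the headers.
2. Feed that file back into ustacks with -m 1. Try -M 2 -N 4 initially.
3. Require each tag to occur in 50% or 70% of individuals.
4. Search the survivors against themselves with blastn, and keep a single representative wherever identity reaches 98%. Leaving such lookalikes in a reference costs you SNPs.

For the test, take a subset containing your deepest libraries and most divergent kelp, and merge it both ways with matching mismatch and presence settings. Similar counts mean either route will do. If ustacks yields many more shared tags, including almost all those from cstacks, screen the additions for repeats and excess heterozygosity, and calculate FST using the collapsed ustacks reference.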